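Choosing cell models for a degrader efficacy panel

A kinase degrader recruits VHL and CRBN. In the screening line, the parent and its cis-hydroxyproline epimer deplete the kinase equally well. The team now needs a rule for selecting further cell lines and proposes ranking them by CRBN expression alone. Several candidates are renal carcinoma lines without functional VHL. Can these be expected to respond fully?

That prediction is not yet supported. The epimer may build up to higher levels in cells, letting CRBN compensate for an important VHL contribution. Before ranking models, compare the parent's degradation rate and potency in the screening line and a matched VHL knockout. If either falls, include VHL status in your rule. Also measure both compounds' CRBN engagement and calculate IC50(live)/IC50(lysed). A lower epimer ratio with equal lysed values suggests extra exposure. The effect is sparsely documented, so test your own pair.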